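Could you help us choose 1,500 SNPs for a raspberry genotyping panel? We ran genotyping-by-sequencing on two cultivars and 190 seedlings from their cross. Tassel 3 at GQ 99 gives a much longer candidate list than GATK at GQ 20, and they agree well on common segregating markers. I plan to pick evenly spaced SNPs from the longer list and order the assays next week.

Check that list first, or you may buy assays for invariant positions. False heterozygotes can survive GQ 99, and your agreement check skipped the monomorphic sites where they accumulate.

Classify all candidates from each caller by the proportion of heterozygous plants. Below 0.2 is AA×AA, above 0.8 is AA×aa, and between lies AA×Aa, or Aa×Aa when minor allele frequency exceeds 0.37. Count Mendelian violations per class, including every minor-allele call in AA×AA. Prefer the caller with fewer errors at equal numbers of segregating calls, then order sites with heterozygosity around 0.4–0.6 and consistent parents.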